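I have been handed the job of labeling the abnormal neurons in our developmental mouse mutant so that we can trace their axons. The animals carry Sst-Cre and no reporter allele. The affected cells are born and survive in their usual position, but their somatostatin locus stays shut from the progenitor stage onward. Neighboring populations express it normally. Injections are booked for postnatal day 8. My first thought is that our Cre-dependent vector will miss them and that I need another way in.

Could they contain Cre anyway? That can happen when neurons expressed the driver and only recently lost the marker. In that case I would stain for Cre at day 8 and, if it was there, promptly inject a fast vector.

But these cells never turned the locus on, so they had no period of Cre production to draw on. My first thought stands. A faster vector would not help, and neither would an Sst-Cre reporter cross. I will inject a Cre-independent tracer locally and identify the affected cells by position and independent markers.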